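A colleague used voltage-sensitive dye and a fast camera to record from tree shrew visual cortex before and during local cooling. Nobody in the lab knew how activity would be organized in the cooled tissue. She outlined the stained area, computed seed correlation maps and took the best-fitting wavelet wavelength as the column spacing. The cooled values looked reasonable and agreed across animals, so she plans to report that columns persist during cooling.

That agreement could come from the outlines. Wavelets return a best wavelength even without columns, apparently by fitting the edges of the analyzed region, so similar outlines give similar answers. She should fill each animal's outline with a constant correlation and repeat the identical fit. If her code subtracts the mean, she can substitute a smooth, nonperiodic decay with matched noise. She should then test real against control wavelengths, paired by animal, in each condition. Unless the cooled maps show repeating patches and differ from their controls, their spacing remains unestablished.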